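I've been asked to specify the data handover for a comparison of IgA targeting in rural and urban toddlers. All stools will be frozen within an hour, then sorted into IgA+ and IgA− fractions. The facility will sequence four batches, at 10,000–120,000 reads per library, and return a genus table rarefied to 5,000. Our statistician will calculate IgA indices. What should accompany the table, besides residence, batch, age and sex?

Everyone will worry about rural samples spoiling in transit, but prompt freezing covers that.

What strikes me is that each score will come from two measurements of different thoroughness, and the table will hide the difference. If a score responds to some side property, whichever group has more of that property gets a shifted result. Hearing tests show this: people asked whether a tone glides up or down are influenced by how high it is, even when the base pitch is randomized to make height useless.

My side property is how much more deeply one fraction was read. Perhaps denoising drops rare variants from the shallow library, so that they look enriched in its partner. That's only plausible, and I shouldn't assume a direction. Still, we could announce a rural–urban difference that arose at the facility, and our statistician would have no way to tell.

The handover must therefore include both raw read totals for every child, because their imbalance can influence the IgA index even when both fractions end up at 5,000. I'll request log2(IgA+ reads / IgA− reads), plotted by residence and batch. The analysis should test it and batch by PERMANOVA before testing residence, permuting within batches. Each genus model will then carry it as a covariate, with the residence effect shown before and after adjustment.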